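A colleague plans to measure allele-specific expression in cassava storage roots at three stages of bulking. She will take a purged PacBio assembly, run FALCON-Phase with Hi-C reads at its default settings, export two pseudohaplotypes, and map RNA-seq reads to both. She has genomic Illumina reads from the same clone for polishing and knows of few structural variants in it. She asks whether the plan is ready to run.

The plan needs a retention check between phasing and RNA mapping. It assumes that phasing only rearranges sequence, but default placement removes contig ends that do not align. The loss can reach tens of megabases and include heterozygous sequence. If one allele is removed, its reads may map to the other or fail to map, distorting the expression ratio. With only one cassava assembly behind this warning, her own loss cannot be predicted.

Having few known structural variants does not excuse the check. Such variants might leave ends unaligned, but so might repeats, fragmented contigs or incorrect pairings. I recommend these steps.

1. Run Merqury on the unphased primaries and haplotigs with the genomic Illumina reads. Note the combined length, k-mer completeness and size of the heterozygous peak among missing k-mers.

2. Phase with defaults and export unzip-style output. Her pseudohaplotypes would count shared sequence twice and fill gaps with primary sequence, making a missing allele look like homozygosity.

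3. Take the same measurements again, keeping a separate account of haplotigs that were never placed. Steady length and completeness, with no growth in the missing peak, show that sequence was retained.

4. If the peak grows, find out whether the lost k-mers belong to trimmed ends. If so, modify coords2hp.py to place each haplotig at full length, rerun, and measure once more. The loss can fall to a few megabases, with completeness almost unchanged from the input.

5. Validate rescued ends with spanning reads before assigning their genes to a haplotype, since their placement and phase are not assured.

6. Restrict allelic comparisons to genes covered by haplotigs that align to the expected primary contig, with differences supported by genomic reads.

She should map to the default assembly if it sheds little or only redundant sequence. If unique ends are lost, she should hold the RNA analysis until the edited run restores them.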